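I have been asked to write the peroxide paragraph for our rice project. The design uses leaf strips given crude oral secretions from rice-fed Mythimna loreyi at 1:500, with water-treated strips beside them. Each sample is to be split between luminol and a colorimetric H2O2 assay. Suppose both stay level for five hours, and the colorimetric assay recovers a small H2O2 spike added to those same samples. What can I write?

My first concern is the pairing of these secretions with luminol. Crude secretions from rice-fed M. loreyi lower its light output at 1:500, even without any leaf in the tube. If luminol were my only readout, I could not tell strips that made little peroxide from strips whose burst had been hidden. I would then dialyze the secretions at a 3.5 kDa cut-off and repeat the time course with the retained fraction at 1:100.

But I also have the colorimetric readings, which do not rely on emitted light. That assay finds a small spike in the very samples I am judging, with the secretions present, so it can see peroxide under these conditions. It also shows no rise. My conclusion would stand if I left the luminol data out altogether, and I have no reason to prepare a different stimulus.

I will present the colorimetric time course with its spike recovery and write that crude secretions at 1:500 produced no detectable rise in H2O2 from rice leaf strips over five hours.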